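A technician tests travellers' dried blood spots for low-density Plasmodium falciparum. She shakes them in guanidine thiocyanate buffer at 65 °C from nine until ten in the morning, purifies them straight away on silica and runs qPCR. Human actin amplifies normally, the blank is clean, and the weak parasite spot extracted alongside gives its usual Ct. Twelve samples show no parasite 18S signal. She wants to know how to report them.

Template in a reaction equals the copies in the spot, times the fraction recovered, times the fraction of eluate tested. An absent signal therefore implies few starting copies only if recovery was adequate. Overnight lysis in hot guanidine can break that inference, because parasite recovery can collapse while human recovery rises. Here lysis lasted one hour, so that cause is absent, and the weak positive supports normal recovery. She should read the plate as usual and report all twelve as P. falciparum DNA not detected, stating the assay's detection limit.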